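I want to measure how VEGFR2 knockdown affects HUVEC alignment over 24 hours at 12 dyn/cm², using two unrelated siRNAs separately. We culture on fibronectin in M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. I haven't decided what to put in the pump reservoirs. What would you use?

People will ask about off-target effects, but your two unrelated siRNAs already provide a check on those.

The natural move is to perfuse with whatever the cells grow in. A habit like that can cost you a phenotype if it happens to put the cells where they no longer need your protein. With VEGFR2, this occurs in EBM-2 with 2% serum: shear phosphorylates the receptor, yet knockdown leaves alignment and elongation intact. No one has explained why.

Your base, though, is M199, and your exact recipe at 12 dyn/cm² is one in which the knockdown suppresses both responses. So fill the reservoirs with your ordinary culture medium. Seed 100,000 cells/cm², grow them for 48 hours, refresh the medium four hours before flow, and score over 500 cells from at least five fields in each channel.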